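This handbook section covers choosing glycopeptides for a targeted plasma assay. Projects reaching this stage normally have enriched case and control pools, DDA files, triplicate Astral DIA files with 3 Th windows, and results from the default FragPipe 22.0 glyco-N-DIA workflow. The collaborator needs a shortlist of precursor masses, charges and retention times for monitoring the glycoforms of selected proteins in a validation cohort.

1. Draw candidates from a direct Byonic search of the DIA files, with precursors computed from MS1. The default library omits glycans without UniMod identifiers, which can approach half of all identifications. Neither more DDA nor a broader glycan list restores them.
2. Permit two precursors per scan to accommodate co-isolation. Use tolerances of 10 ppm for precursors and 20 ppm for fragments. Require a 1% false discovery rate per run and repeated detection, because false targets waste assay time.
3. Avoid substituting DIA-Umpire, which may offer a quarter as many candidates, or DDA-style MSFragger searching, which offers almost none. These estimates are provisional, so check them on one pool if needed.
4. Add accepted DDA identifications from before export, because direct searching also misses glycopeptides.
5. Before ranking by library-based fold changes, divide exported by identified peptide-glycan pairs for each composition. A composition with zero retention was never quantified and may still differ between groups.
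6. Review every finalist's Y ions and monoisotopic peak before scheduling it, because peptide confidence does not establish glycan composition.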